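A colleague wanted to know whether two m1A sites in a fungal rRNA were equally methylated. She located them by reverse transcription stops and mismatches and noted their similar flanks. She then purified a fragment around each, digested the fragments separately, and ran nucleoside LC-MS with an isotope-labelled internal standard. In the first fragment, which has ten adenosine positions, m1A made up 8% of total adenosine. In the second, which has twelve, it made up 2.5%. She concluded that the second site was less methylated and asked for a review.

Comparisons between m1A sites go wrong when the amounts are inferred from reverse transcription. The enzyme can copy a methylated base correctly, and it may do so more often at one site than at another despite similar flanks. A weak sequencing signal can then hide high occupancy.

Here, sequencing supplied only the positions. The amounts came from LC-MS of separate fragments, so no polymerase had any part in the numbers being compared. Her direct reading is appropriate, and the review consists of the ordinary checks.

First, confirm from her purification records that each fragment is clean and spans just one m1A site. Digestion removes positional information, so everything in the tube contributes to the ratio.

Second, confirm that the m1A and adenosine peaks fall within their calibrated ranges and that the blanks are clear. The labelled standard accounts for variation in the instrument's response to m1A.

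Third, multiply each m1A fraction by the number of adenosine positions in the fragment. Her denominator is total adenosine, methylated and unmethylated together, which is the right one for such short pieces. The first site gives 0.08 × 10 = 0.80 moles of m1A per mole of fragment. The second gives 0.025 × 12 = 0.30.

Fourth, compare the gap with the measurement uncertainty. An error of roughly 10% is reasonable for this assay, and the difference between 80% and 30% is far larger. A claim about the fungus in general would need independent cultures, as usual, but the order in this preparation is clear.

With those routine records in order, she should report occupancies of about 80% and 30% and state that the second site is less methylated. She has no need to present the values as lower bounds or to calibrate the reverse transcriptase before drawing that conclusion.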